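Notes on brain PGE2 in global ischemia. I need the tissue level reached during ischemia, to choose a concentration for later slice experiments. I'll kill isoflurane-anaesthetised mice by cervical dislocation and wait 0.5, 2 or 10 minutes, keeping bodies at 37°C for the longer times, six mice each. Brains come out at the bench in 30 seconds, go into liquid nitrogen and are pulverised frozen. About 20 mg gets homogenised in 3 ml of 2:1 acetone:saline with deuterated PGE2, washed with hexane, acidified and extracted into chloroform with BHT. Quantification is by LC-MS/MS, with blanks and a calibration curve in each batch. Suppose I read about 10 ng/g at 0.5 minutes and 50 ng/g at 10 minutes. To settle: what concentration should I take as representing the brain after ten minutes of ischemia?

Let's start with the arithmetic. With a molecular weight of 352, 50 ng/g is roughly 140 nM, and 10 ng/g is roughly 30 nM. Before using either, we need to ask when that PGE2 was made.

Cyclooxygenase needs arachidonate and molecular oxygen. Once circulation stops, the brain consumes its remaining oxygen within seconds to tens of seconds, while phospholipases keep releasing arachidonate for minutes. Between 0.5 and 10 minutes, then, we have accumulating substrate inside a closed skull, with almost no oxygen to convert it. Then we open the skull and handle warm, enzymatically active tissue in air for 30 seconds. Freezing only pauses the enzymes, so they may get another brief chance as the powder warms in aerated solvent.

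Could that account for the rise? The extra 40 ng/g is only about 0.1 nmol/g, whereas free arachidonate reaches roughly hundreds of nmol/g in ischemic brain. Converting around a thousandth of it would suffice, which is feasible even in a thin oxygenated surface layer. Identical handling doesn't cancel this, because the ten-minute brains meet the air with much more substrate. We would get a convincing time course from synthesis during sampling. The deuterated standard corrects for losses, blanks reveal contamination, and BHT limits autoxidation, but none addresses this enzymatic burst.

So we shouldn't take 140 nM, or any concentration from these readings, as the ischemic level. Most of the rise probably forms after the skull is opened, and even the 10 ng/g may be inflated. The true level is likely near baseline, roughly a few nanomolar or less. To measure it, we should inactivate the enzymes by head-focused microwave irradiation at the end of each ischemic interval, before opening the skull, and include non-ischemic microwaved controls. Meanwhile, we can run slices across about 1 to 100 nM, treating the upper end as more relevant to reoxygenation.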